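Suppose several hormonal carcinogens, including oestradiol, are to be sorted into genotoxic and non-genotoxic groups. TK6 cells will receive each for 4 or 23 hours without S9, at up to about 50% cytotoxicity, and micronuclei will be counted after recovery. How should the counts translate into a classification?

Oestradiol is the name to notice, because both proposed exposures miss it in TK6 cells.

A micronucleus forms when a chromosome or fragment is left out of the daughter nuclei at division. A positive count therefore requires both a fault and a completed mitosis before harvest. It follows that a negative count speaks only for the schedule used.

Oestradiol at 60 µM makes TK6 cells accumulate in G1 by 23 hours. They may need longer to divide with the compound present, or cells damaged early may just need a later harvest. A longer exposure satisfies both possibilities, and after 48 hours oestradiol is indeed positive from 40 µM upwards.

The required arm is thus 48 hours at concentrations spanning 40–60 µM, then 23 hours of recovery in 4.5 µg/ml cytochalasin B. Relative population doubling, measured in sister cultures without cytochalasin B, should exceed roughly 50%.

This reasoning doesn't prove that the other hormones behave alike. Classify them on the standard schedules unless something specific suggests a delay, and classify oestradiol only once its 48-hour arm is scored.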